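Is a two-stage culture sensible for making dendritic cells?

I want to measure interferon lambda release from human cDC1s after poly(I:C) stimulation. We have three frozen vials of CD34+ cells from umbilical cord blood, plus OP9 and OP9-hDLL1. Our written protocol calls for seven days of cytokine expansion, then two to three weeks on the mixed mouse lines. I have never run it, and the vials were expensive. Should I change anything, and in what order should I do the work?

Keep the protocol. There is a reason to depart from it when progenitors come from non-mobilized adult blood. Those cells can stall in cytokines alone and yield little on OP9-only feeders, and they can do much better plated straight onto irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1. Your vials contain cord blood cells, which are what the two-stage procedure was developed for. Dropping the expansion would sacrifice useful cell numbers.

Work in this order.

1. Thaw one vial, wash the cells, and record the viable count and CD34 purity.
2. Culture them without feeders for seven days, using the expansion medium and cytokine doses in your protocol. Count again and calculate live cells recovered divided by live cells seeded.
3. The day before transfer, plate OP9 with OP9-hDLL1 at your usual ratio and density, irradiating them if your protocol specifies it. The hDLL1 supplies the Notch signal that favors cDC1 differentiation.
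4. Add the expanded cells in your FLT3L-containing differentiation medium. Freeze any surplus for later runs.
5. Feed on the written schedule, disturbing the stroma as little as possible.
6. Sample wells at two and three weeks of coculture to choose a harvest day.
7. Sort live human CD45+HLA-DR+XCR1+CLEC9A+ cells. CD141 alone is unreliable because monocytic cells can express it too, and other dendritic cells in the mixture could contribute to your readout.
8. Stimulate equal numbers of sorted cells with poly(I:C) or vehicle, then assay the supernatants.

To size later runs, divide the number of cDC1s you need by the product of gated yield per original CD34+ cell and sorting recovery. Add wells to reach that number.

Labs report mixed results with these feeder systems, including the adult blood adaptation, so check expansion and gated yield from the first vial before thawing the others.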